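Seabed sledges and box cores are meant to reveal which animals live in the mud and how big they grow. Yet station after station can yield only small clams while larger ones escape, possibly by being deeper, rarer or patchier. Results that share a limitation agree about whatever it hides, so the check is gear that digs deeply and widely.

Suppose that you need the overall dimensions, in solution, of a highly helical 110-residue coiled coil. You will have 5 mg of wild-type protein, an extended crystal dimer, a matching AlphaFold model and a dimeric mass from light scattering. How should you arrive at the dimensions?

This evidence, too, could be unanimous merely because none of it catches the alternative.

| Clam survey | Coiled coil |
|---|---|
| Stations may share a sampling limitation | Crystal and AlphaFold can share a wrong packing, probably because packings have similar energies |
| Ripe gonads don't establish full size | Dimeric mass doesn't establish shape |
| Large adults are missed | A four-helix dimer of hairpins is missed |
| Size is underestimated | Length is overestimated, up to twofold |

Agreement on an extended dimer therefore leaves folding back untested. Measure the dimensions by size-exclusion-coupled small-angle X-ray scattering, at a concentration where one species dominates. Continuous helices should give a length near 165 Å and a cross-sectional radius of 8–9 Å. Hairpins should give about half that length and 10–14 Å. Fit complete models of both to the whole curve, and report the one that also matches mass, length and thickness.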